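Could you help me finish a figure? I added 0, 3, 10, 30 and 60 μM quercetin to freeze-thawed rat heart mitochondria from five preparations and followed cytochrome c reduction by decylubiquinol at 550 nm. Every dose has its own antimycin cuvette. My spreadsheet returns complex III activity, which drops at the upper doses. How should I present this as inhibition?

The usual figure shows only the antimycin-subtracted rate, but that number falls just as readily when the blank speeds up as when the enzyme slows down. Quercetin is redox-active and may react with your substrates. Matching blanks by dose does not guarantee a correction, because that side reaction may run faster once the enzyme is blocked.

Recover the initial total rate, T, and the antimycin rate, B, and calculate S = T − B. Plot all three against dose in identical absolute units in your main figure. Take changes from each preparation's own vehicle, with confidence intervals across the five preparations.

Now ask which rate moved. Falling T with stable B supports inhibition. Steady T with rising B suggests interference, provided the interval for the change in T is narrow. If both move, both may contribute.

If B rises, test quercetin without mitochondria against cytochrome c, quinol and the two together. Also measure oxygen consumption, since a side reaction can hide real inhibition. Where background explains the loss, write that the sensitive rate fell because the insensitive rate rose, leaving inhibition unestablished.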